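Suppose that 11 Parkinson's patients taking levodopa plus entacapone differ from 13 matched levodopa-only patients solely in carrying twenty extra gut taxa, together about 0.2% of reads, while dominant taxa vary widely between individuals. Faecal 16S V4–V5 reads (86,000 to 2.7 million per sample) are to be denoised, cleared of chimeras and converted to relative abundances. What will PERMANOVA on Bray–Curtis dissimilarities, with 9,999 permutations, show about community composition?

If this analysis wrongly reported matching communities despite clean blanks and an accurate mock community, the fault could lie in detection or in the choice of distance. Detection is the lesser risk. At 86,000 reads, 0.2% is about 170 reads, or roughly nine per taxon. Denoising might lose some in the shallowest samples, but most should survive, particularly in deeper libraries.

The step that those controls cannot check is the Bray–Curtis calculation. On relative abundances, it equals half the summed absolute differences between two samples, so the twenty taxa can shift any pairwise dissimilarity by at most about 0.002. Differences in dominant taxa commonly give dissimilarities of roughly 0.5 to 0.8 between people, with a spread far exceeding that shift. The signal is therefore almost certain to be swamped, and more permutations only make the P value more precise.

PERMANOVA will most likely be non-significant, with R² near the chance expectation of 1/23, or about 4%. Reading that as identical composition would be wrong. The extra taxa should be sought with per-taxon prevalence tests corrected for multiple comparisons, supported by Jaccard or unweighted UniFrac distances at a common depth, since the thirtyfold range in reads affects rare-taxon detection.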